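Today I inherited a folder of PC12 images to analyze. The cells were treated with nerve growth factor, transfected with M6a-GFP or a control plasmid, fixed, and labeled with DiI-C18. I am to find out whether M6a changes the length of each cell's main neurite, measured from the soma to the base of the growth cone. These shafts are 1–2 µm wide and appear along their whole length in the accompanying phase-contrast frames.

Seeing M6a with DiI makes me ask what I am actually tracing. If it were induced tubules only 100–200 nm across, incomplete dye filling and fixation damage could shrink the measurements mainly in the M6a cells. But my endpoint is a thick neurite shaft whose full extent is visible even without fluorescence. Losing a fine tubule beside it would move neither of my landmarks. I will trace the existing DiI images as usual, with group names hidden, and compare main neurite lengths using the same rules throughout.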